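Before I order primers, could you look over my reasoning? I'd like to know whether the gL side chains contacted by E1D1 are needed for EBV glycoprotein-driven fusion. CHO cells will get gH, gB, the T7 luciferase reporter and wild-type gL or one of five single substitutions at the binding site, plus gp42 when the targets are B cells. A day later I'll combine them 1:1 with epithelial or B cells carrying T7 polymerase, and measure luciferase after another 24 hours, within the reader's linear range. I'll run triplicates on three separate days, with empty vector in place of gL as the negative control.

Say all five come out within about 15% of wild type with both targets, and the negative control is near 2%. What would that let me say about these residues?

Luciferase is made only when T7 polymerase from a target cell reaches the reporter in a CHO cell, so the signal reports fusion. With the no-gL control near 2%, it clearly depends on gL, and you have plenty of room to see a defect.

I do wonder whether the substitutions could alter folding or surface delivery of gH/gL. But that would usually reduce fusion, so it would chiefly complicate the interpretation of a mutant that failed. Yours all work, which means enough functional complex reaches the surface. To conceal an essential role, extra expression would have to restore a crippled protein to almost exactly wild-type activity with both targets, and that is implausible.

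So you could say that none of these five side chains is individually required for fusion with epithelial or B cells in this assay, and that each substitution has at most a small effect. Any inhibition by E1D1 would then more likely reflect the antibody's bulk, or its covering several contacts at once. Go ahead and order the primers.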